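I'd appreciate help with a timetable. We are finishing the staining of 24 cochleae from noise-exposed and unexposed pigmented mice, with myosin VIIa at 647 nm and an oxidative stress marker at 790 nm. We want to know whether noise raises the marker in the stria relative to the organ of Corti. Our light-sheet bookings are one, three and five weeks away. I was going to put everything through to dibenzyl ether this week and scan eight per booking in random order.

Split the clearing into three batches, each with four exposed and four unexposed cochleae. After one to two weeks in dibenzyl ether, the stria develops its own fluorescence in both your channels, most reliably at 790 nm. It can overwhelm your marker and inflate the ratio. Randomising would only spread that error across both groups.

1. Keep waiting samples dark at 4 °C in PBS with azide. This hold is sensible but untested, so compare staining across batches.
2. About three days before each booking, take eight trimmed, agarose-embedded cochleae through 20, 40, 60, 80 and 100% ethanol for an hour each, then fresh 100% overnight.
3. Give them three hours in 2:1 dichloromethane and ethanol, two 15-minute changes of pure dichloromethane, and about a day in dibenzyl ether. Image within a week.
4. Stay off the rocker throughout to keep the organ of Corti intact. Occasional inversion is enough during dehydration.
5. Run controls without primary antibody in every batch, checking the stria in each channel.

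If bookings are unreliable, clear in ethyl cinnamate instead, which allows several weeks' waiting. First check that your marker shows through the extra pigment it leaves.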